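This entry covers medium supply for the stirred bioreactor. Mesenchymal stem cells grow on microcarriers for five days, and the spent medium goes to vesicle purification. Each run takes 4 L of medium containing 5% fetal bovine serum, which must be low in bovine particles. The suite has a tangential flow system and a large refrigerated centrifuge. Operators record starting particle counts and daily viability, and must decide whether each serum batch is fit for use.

A quick approval based on low particles and high viability could pass serum that barely supports expansion. A 100 kDa tangential flow cassette, like a spin filter, holds back protein and growth factors, and feeding 10% is no dependable remedy.

1. Mix 50 mL of sterile 50% w/v polyethylene glycol (PEG) 6000 with 200 mL of serum. Precipitation depletes about as well as the membrane and preserves several times more protein.
2. Hold overnight at 4°C, then spin at 1,500 × g for 30 minutes to pellet the particles.
3. Sterile-filter the supernatant, which holds the remaining growth factors, and use 200 mL per 4 L of finished medium.
4. Approve the batch only after comparing five-day cell counts in small spinners against 4% untreated serum, the equivalent dose. The recipe is lightly tested, and stalled cells can still stain as alive.
5. Purify cell-free medium in parallel to measure background. Include it and PEG alone in activity assays, because some polymer carries over.
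6. Where PEG is prohibited, ultracentrifuge 25% serum for 18 hours at 120,000 × g. This can maintain growth but leaves more particles.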